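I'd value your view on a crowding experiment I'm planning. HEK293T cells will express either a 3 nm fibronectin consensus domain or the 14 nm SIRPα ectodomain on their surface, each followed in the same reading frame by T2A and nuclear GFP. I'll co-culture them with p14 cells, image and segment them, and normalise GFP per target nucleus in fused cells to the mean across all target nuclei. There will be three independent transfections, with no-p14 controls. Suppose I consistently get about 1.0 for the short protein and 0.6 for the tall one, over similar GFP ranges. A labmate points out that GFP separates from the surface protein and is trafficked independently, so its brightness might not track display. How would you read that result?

Let's start at the ribosome, where one transcript yields the surface protein and GFP in roughly fixed proportion. They then part company. Some surface protein stays in the secretory pathway or is degraded, while GFP accumulates in the nucleus, so we cannot assume equal display per unit of GFP for both constructs.

However, we normalise within each construct, which cancels that conversion factor. We only need brighter cells to display more on average, and that is likely across the wide expression range of a transient transfection. If GFP were unrelated to display, selection on display would leave fused cells with average GFP and push us towards 1.0. Loose tracking therefore tends to weaken the effect.

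Next we follow GFP through fusion. It can leak from its original nucleus and enter the p14 cells' nuclei, lowering the signal without any selection. To explain 0.6, that would have to remove about 40% of the signal with the tall construct and almost none with the short one. Both use the same reporter, partner cells and segmentation over similar GFP ranges, so the short protein's 1.0 argues strongly against this.

We would read the result as showing that cells expressing more SIRPα ectodomain are less likely to fuse, while the short domain has no detectable effect over that range. That supports steric inhibition by the taller protein. The 0.6 describes reporter level among cells that fused, so it does not mean 40% less fusion. Surface staining would let us compare the proteins at equal copy number, but your labmate's point does not overturn the reading.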